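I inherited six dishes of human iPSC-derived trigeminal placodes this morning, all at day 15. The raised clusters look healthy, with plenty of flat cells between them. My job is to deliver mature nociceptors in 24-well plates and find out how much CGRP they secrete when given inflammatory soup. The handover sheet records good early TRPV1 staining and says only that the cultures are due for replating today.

My instinct is to lift out the clusters for purity, but that would cost me the CGRP. Those flat cells seem to keep the neurons peptidergic, so they have to come too. Early TRPV1 guarantees nothing, since both fates show it.

I'll take each whole dish to single cells gently with Accutase. At 200,000 total cells/cm², each 1.9 cm² Matrigel-coated well needs 380,000. My medium gets N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. The wells will look untidy, and I must resist cleaning them up with an untested antimitotic.

From day 55, I can divide CGRP after 24 hours of soup by CGRP in vehicle, with equal forskolin in both. I'm hoping for a rise of threefold or more. Since support for this approach is still slim, I'll reserve wells for CGRP and neuronal co-staining, a four-hour 80 mM KCl control, and inhibition by 10 µM sumatriptan added an hour ahead and kept in.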